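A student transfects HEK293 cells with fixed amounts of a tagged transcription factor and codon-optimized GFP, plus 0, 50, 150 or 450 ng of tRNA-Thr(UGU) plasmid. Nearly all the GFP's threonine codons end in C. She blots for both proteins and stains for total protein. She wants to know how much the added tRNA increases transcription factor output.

**Question 1. Does GFP's codon usage make it a safe denominator?**

It does not. Although C-ending threonine codons are conventionally assigned to another tRNA, extra tRNA-Thr(UGU) can raise this kind of GFP in HEK293 cells, where threonine tRNAs are scarce. A modified wobble uridine might explain this, but that idea rests on analogy with yeast.

**Question 2. What should she calculate, and how much could it matter?**

She should calculate [T(d)/L(d)] / [T(0)/L(0)], where T is the transcription factor signal, L is total protein and d is the dose. If the factor rose eightfold and GFP doubled, dividing by GFP would show only a fourfold increase. She should average independent transfections because total protein does not correct for delivery.

**Question 3. What should she do with the GFP measurements?**

She should treat them as another outcome and apply the same formula. A titration without the transcription factor reveals GFP's own response, while unrelated tRNAs test specificity. Unless GFP proves flat, the ratio of the two proteins tells her only their relative responsiveness.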